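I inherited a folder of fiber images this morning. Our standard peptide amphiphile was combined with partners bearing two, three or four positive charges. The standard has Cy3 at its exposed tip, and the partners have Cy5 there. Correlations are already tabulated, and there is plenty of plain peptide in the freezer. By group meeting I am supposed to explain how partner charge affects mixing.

My apparent charge trend could partly reflect how each partner tolerates Cy5. Even tip labels can shift a correlation histogram and change its shape, so identical labeling guarantees no cancellation. I need every pair imaged with the colors reversed too. If that reorders them or rivals their differences, I will drop the image ranking. Either way, my answer should come from the plain peptides. I will look for nonadditive circular dichroism and, by mass spectrometry, partners exchanging in D2O at converging rates. Where those agree, I can rank mixing qualitatively.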